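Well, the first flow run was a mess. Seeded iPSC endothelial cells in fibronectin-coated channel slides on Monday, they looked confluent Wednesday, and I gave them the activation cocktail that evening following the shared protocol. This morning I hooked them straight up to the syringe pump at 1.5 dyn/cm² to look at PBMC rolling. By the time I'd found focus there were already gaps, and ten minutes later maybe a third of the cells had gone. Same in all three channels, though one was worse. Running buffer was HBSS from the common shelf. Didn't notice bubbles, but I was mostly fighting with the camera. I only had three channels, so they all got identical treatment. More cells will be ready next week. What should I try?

My first suspect is the HBSS, so check whether that bottle is calcium- and magnesium-free. Without those ions, cadherins and integrins let go within minutes, and selectin-mediated rolling needs calcium too. Healthy endothelium should tolerate 1.5 dyn/cm². Next time use HBSS with both ions, 10 to 20 mM HEPES and 0.5% BSA, kept at 37°C.

If the bottle was right, the next candidates are a start-up surge or bubbles. Prime the tubing, connect liquid to liquid, and check the syringe diameter setting and shear calculation. Focus before starting, then ramp from about 0.2 dyn/cm² over five to ten minutes. Warming the buffer and tubing overnight reduces bubbles.

The cocktail could also have loosened the cells, particularly in a small volume of spent medium. Check its recipe, since TNF, IL-1β and IFN-γ together can cause overnight cell loss in serum-free iPSC brain endothelium at just 50 to 100 pg/ml each. Your cells may differ, so if that is your mix, titrate from 1 pg/ml in spare wells and pick a dose that raises ICAM-1 without gaps. Feed at least daily, and photograph before and after activation.

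Next week, run one unstimulated channel, one with the cocktail and one with TNF alone at 10 ng/ml for four to six hours. Check coverage, then watch each in buffer for ten minutes without flow, then under flow before adding PBMCs. New gaps without flow implicate buffer or temperature, while loss only after activation means you need gentler stimulation. If all three peel only under flow, try fibronectin at 50 to 100 µg/ml with collagen IV and an extra day's attachment.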